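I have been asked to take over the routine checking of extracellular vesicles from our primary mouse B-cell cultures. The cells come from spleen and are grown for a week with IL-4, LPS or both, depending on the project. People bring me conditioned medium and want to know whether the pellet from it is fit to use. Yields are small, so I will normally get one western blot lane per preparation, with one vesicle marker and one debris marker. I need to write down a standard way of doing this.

The decision that matters most is the vesicle marker. My instinct is CD81, because B cells carry it on their surface. But surface expression doesn't tell me what a vesicle blot will pick up, and that depends on the stimulus. With IL-4 alone I can count on CD9, but not on CD81 or CD63. LPS brings CD81 up strongly while CD63 stays weak, and LPS with IL-4 makes all three strong. A blanket CD81 rule would have me failing usable IL-4 material.

So I'll ask about the stimulus first. IL-4-only samples get CD9, as does any project spanning all three conditions. Projects with LPS throughout can use CD9 or CD81.

For isolation, I'll do clearing spins of 250 × g for 5 minutes, 2,000 × g for 15 and 10,000 × g for 30, then pellet at 118,000 × g for 70 minutes. Medium that never saw cells goes through too, or I might mistake serum CD9 for ours.

Each group needs a pilot to show that the antibody works. I'll aim for 10 µg per lane in non-reducing SDS buffer, and if someone can't spare that, the pilot must establish the smallest detectable load. Cell lysate goes on every gel, and Ponceau will show me the loading. Cutting near 50 kDa lets me look for CD9 at 22–27 kDa and calnexin at about 90 kDa in the same lane.

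I'll pass a preparation when its marker stands clearly above the medium control and calnexin shows in the lysate but not in the vesicles. Before failing one for absent CD9, I'll check a known positive.

I shouldn't stretch this too far. The evidence is qualitative and comes from mice whose CD63 reporter may exaggerate CD63 after activation. If anyone changes the mouse age, stimulus, culture length or species, I'll pilot all three tetraspanins.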